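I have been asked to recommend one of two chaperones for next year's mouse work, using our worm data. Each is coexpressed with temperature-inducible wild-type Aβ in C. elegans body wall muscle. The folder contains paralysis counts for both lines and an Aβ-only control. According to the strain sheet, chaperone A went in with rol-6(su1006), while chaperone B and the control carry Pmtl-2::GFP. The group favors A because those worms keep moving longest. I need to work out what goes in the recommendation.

The recommendation depends on how much delay belongs to each chaperone, and I can't yet tell that for A. My instinct says that Rollers are already impaired, so lasting longest is especially impressive. That instinct is backwards. Rollers paralyze later than intestinal GFP strains carrying the same Aβ construct, so A could come first while doing nothing. B already has a suitable control.

Can I just subtract a few hours from A? No. The evidence for the delay rests on a few strains from one laboratory, its cause is unknown, and copy number or integration site could contribute. I need a direct comparison.

1. I will obtain a rol-6 reference expressing wild-type Aβ alone and confirm that all four strains share the temperature-sensitive smg-1 background. This matters most. A Roller without Aβ would tell me nothing about when Aβ paralysis occurs.
2. I will pilot each marker by moving synchronized L3 larvae from 16°C to 25°C and scoring every two hours. Scoring will begin 12 to 18 hours later, nearer 12 for the GFP strains so that I catch their onset.
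3. I will assay the strains together at least three times, each time using three populations per genotype that total over 100 worms.
4. I will plot the fraction not paralyzed and read off the halfway time, T50. Within each run, A's effect is T50(A) minus T50(Roller reference), and B's is T50(B) minus T50(GFP reference).
5. I will blot for Aβ about 24 hours after upshift, sum monomer and oligomers over the whole lane, and normalize to loading, because weaker expression could also pass for protection.
6. If possible, I will retest the leader in an independent pair with the other marker, where a real effect should keep its direction.

For now, I will tell the group that the existing curves cannot rank A above B.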